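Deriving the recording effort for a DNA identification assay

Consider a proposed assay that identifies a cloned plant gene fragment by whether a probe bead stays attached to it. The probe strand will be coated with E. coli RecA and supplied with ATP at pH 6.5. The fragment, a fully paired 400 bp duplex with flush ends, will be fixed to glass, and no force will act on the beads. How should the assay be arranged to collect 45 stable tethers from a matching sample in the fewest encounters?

Rebuild the target so that 35–40 nucleotides at both ends of its anchored strand are unpaired and complementary to the probe. To see the gain, let each of E encounters become stable with probability p. The expected tether count is N = pE, so E = N/p. For tailed targets, p is roughly 0.1–0.2, giving E of about 225–450 when N is 45. Flush ends at pH 6.5 cut the yield to about a third, which triples E. Use a centered 320-nucleotide outgoing strand and budget about 450 encounters.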